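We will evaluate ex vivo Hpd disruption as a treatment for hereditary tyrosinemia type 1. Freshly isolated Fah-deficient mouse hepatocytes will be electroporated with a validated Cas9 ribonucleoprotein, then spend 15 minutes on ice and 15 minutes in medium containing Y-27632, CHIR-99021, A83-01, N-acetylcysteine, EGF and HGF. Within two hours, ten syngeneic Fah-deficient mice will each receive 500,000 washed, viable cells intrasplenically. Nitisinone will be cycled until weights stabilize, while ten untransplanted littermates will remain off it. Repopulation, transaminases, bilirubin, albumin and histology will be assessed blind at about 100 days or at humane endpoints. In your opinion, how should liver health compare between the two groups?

Let's draw the pathway first. Hpd sits upstream of Fah, so disrupting it stops a hepatocyte making toxic fumarylacetoacetate, much as nitisinone does. Whenever we withdraw the drug, cells with both Hpd copies disrupted survive and divide while unedited neighbours are injured. Cycling keeps the mouse alive during that replacement.

Now we ask whether electroporation could leave those cells too damaged to work. It certainly kills some and stresses others, but membranes reseal quickly, the ribonucleoprotein disappears within days, and we inject viable cells after a protective recovery step. Suppose, roughly, that 10,000 to 50,000 edited cells engraft. Reaching tens of millions takes about ten doublings, which dilutes damaged components and selects against poorly functioning cells. To cause liver failure at day 100, the defect would have to be heritable, widespread and compatible with vigorous growth. That is unlikely, and fifteen minutes in the medium is also too brief for lasting dedifferentiation. Early losses would more likely cost us an extra nitisinone cycle.

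We should also ask whether nitisinone itself explains the benefit, since only recipients get it. It does explain some early survival, but its protection fades after withdrawal. Stable weight for many weeks off the drug, together with extensive repopulation, would point to the graft. We need to score that by Hpd loss or editing frequency, because donor and host both lack Fah.

So we expect recipients to be much healthier, with substantial repopulation, far lower transaminases and bilirubin, better preserved albumin and largely restored histology. Untransplanted littermates should lose weight and develop liver failure, probably reaching humane endpoints within roughly one to two months, so their samples will come earlier. Recipients may retain patches of injured or dysplastic host tissue, and their tyrosine will stay high, because we have converted the liver to the milder type 3 metabolic block.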